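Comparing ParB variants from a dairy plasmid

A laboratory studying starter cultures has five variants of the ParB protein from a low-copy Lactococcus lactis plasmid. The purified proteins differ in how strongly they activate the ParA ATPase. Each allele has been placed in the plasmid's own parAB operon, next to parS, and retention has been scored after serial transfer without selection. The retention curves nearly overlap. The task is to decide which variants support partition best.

Overlapping curves cannot establish that the variants work equally well. When partition genes sit beside their centromere (in cis), substantial defects may cause little loss, even with a constitutive promoter. The informative addition is to supply the proteins from a second plasmid (in trans). With the E. coli plasmid mini-F, this can enlarge a barely visible effect to hundreds-fold. The reason is unsettled, since both local loading of protein and protein abundance may contribute. Evidence is limited to a few alleles of that system, so use the following steps to see whether it holds in Lactococcus.

1. Construct a test plasmid that keeps parS but has neither partition gene nor any killing system.
2. Clone the whole operon, once for each allele, into a compatible low-copy vector that replicates in the host.
3. Establish the assay window with wild type and empty vector. Tune expression until wild type fully stabilizes the test plasmid. Merely matching native protein levels can leave stabilization poor and mutant effects small.
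4. Grow each strain with selection for the supply vector alone. Score the fraction carrying the test plasmid initially (F₀) and after n generations (Fₙ). Loss per generation is L = 1 − (Fₙ/F₀)^(1/n). Sample unstable strains early, because 5% loss halves the fraction in about fourteen generations.
5. Report L(mutant)/L(wild type) with the partition-free rate as the ceiling. Plot loss against wild-type activity divided by mutant activity.
6. Verify that protein levels and copy numbers are similar, and that DNA binding, ParA binding and self-association are intact. For an independent check, label the plasmid fluorescently. Fewer, brighter foci at unchanged copy number indicate clustering.
7. Present the native-locus measurements alongside the new ones.

The cis values show what the natural plasmid tolerates. The trans values rank the variants, but they do not predict natural loss rates, and they miss defects in autoregulation.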